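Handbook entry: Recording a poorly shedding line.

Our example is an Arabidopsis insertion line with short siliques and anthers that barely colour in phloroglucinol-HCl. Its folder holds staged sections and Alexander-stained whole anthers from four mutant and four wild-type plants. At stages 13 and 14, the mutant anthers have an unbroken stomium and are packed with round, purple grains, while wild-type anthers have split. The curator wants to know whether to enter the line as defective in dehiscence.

Phloroglucinol mainly detects coniferaldehyde residues, so an anther can lose nearly all its colour while keeping its lignin and opening normally. This misleads people when they have only pale anthers and scarce pollen to go on, because the pollen may have aborted inside. Here the anthers have been seen to stay shut around well-filled grains after wild type has opened. The usual reading is right, and the line should be entered as defective in dehiscence.

1. Enter the phenotype as "anthers fail to open and retain pollen." This is a direct observation that accounts for the poor shedding, so it needs no hedging.

2. Attach the stage 13 and 14 sections beside their wild-type counterparts. The stomium normally opens at stage 13, and matched images show that the mutant flowers were old enough to have opened.

3. Note from the same slides whether the septum has broken. It normally opens at stage 12, so its condition tells later users how far the process gets.

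4. Attach the Alexander images and describe the grains as containing cytoplasm. That is what the purple colour establishes, and it distinguishes them from the green, collapsed walls left by abortion.

5. Give the number of plants and the latest stage examined. Plants are the biological replicates, and the stage tells readers how long the anthers are known to stay closed.

6. Record the wall result as "reduced phloroglucinol staining, suggesting altered lignin content or composition." This matches what the reagent detects. You may add that the phenotype is consistent with a secondary wall defect, since some such defects do prevent opening.

7. Release the record and maintain the stock through heterozygotes, because plants that cannot shed will set little seed unaided.

The folder already supports this classification, so no further experiment is needed before filing it.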